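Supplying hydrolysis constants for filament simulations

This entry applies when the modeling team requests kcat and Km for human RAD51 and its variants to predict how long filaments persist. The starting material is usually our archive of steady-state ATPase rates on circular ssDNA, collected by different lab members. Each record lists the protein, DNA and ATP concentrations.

1. Divide micromolar nucleotides by micromolar RAD51 for every record before pooling anything. This matters most, because wild-type activity crests near three and drops beyond its optimum. DNA-rich records can give the model identical constants for proteins that differ almost twofold.

2. Map each protein at ratios of 0, 1, 2, 3, 4, 6, 10 and 30, using fixed protein and 1 mM ATP. The drop is documented under few conditions, so establish the optimum in our buffer.

3. Flag variants that crest at higher ratios, confirm their concentrations and measure their binding. Otherwise, an assembly defect may be modeled as slow chemistry. A lower crest at the usual ratio makes weak binding unlikely.

4. At the shared optimum, measure triplicate rates across 5 μM to 1 mM ATP. Fit v = kcat[E][ATP]/(Km + [ATP]), with [E] in protomers, because one saturating concentration cannot supply Km.

5. Send the constants with the DNA curves and basal rates, so modelers can see where they apply. Note that they do not establish strand exchange ability.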